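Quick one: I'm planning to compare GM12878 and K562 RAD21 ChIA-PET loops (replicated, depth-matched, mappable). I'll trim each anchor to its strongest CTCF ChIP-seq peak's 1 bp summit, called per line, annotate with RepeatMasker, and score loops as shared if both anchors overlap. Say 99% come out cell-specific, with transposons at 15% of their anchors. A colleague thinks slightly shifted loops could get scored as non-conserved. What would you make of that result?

The 1 bp anchors are what stand out. Two single-base intervals overlap only if they are the very same base, and you are calling the summits separately in each line. Even when CTCF occupies an identical motif, its estimated summit commonly moves by several to tens of bases with read sampling and fragment size.

So your colleague is right, and the loop doesn't even have to move. As a rough illustration, if a shared site gives exactly the same summit one time in ten, both anchors will match about one time in a hundred. You would get 99% cell-specific loops from two biologically identical samples. Choosing the strongest peak adds further mismatches wherever an anchor contains several CTCF sites whose ranking differs between lines. Replication, depth matching and mappability filtering don't fix either problem.

I would therefore read the 99% as a product of the matching rule. These lines do have real differences, but CTCF–cohesin loops are substantially shared between cell types, and this analysis can't tell you the true fraction. The 15% inherits the problem. Because your cell-specific set contains nearly every loop, it is essentially the transposon overlap of all your anchor summits, and says nothing about whether transposons favour cell-specific looping.

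Match loops using the original anchor intervals, or windows of a few kilobases suited to your ChIA-PET resolution, still requiring both ends to overlap. Check that the shared fraction is reasonably stable across window sizes, and apply the same rule to replicates of one line, with independently called summits, to see how much apparent specificity is technical. Call a loop specific only if its contact counts are clearly lower in the other line. Keep the summits for RepeatMasker annotation, where their precision is useful, and then compare transposon frequency between the properly defined shared and specific anchors.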